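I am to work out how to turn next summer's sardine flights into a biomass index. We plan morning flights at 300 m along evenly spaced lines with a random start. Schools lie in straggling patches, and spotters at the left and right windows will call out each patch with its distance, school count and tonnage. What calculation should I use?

My unit is a patch, and its edges are somebody's opinion. If a record can hold either one thing or several, merging will give me too few records with too much in each. Physiologists meet this at overactive fly synapses, where a blip taken for one packet of transmitter is probably several released together, so the packet looks too big.

Here the merging could vary across the search area. Two spotters might share out a patch below us, while one would call the same patch whole at long range. A detection curve would interpret the scarcity of small distant patches as misses, and credit us with extra sardines. I don't know that sardine spotters do this, but I can check, since regrouping leaves schools and tonnes unchanged.

So I'll first plot total schools and total tonnage in equal-width distance bands. If both hold level out to a distance w, I'll use a strip transect, dividing the tonnage within it by 2w times the distance flown, and see that narrower strips agree. If they slope downward, I'll narrow the strip or fit detection to individual schools.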